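Functions that rest on the same component are hard to remove separately, so experiments tend to overrate whichever was targeted.

In one bacterial kinase, replacing tail tyrosines is supposed to imitate the absence of phosphate. It can imitate its presence instead, probably by separating neighbouring subunits, and so wrongly suggests that making polysaccharide requires phosphorylation.

In flexible protein regions, eliminating phosphorylation sites can weaken the binding of a partner nearby, probably because those residues also touch it. In both cases, a structural injury passes for evidence about phosphate.

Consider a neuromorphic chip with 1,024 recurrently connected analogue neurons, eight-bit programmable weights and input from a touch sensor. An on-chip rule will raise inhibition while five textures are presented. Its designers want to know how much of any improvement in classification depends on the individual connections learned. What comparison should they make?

Permuting the weights would correspond to the substitutions, and stable activity to the contacts accidentally broken. In simulations, permutation can leave busy neurons under-inhibited, probably destabilising the network. The chip may behave similarly, inflating the apparent value of learning each connection.

A failure after permutation therefore cannot settle the question. Load random weights from the starting distribution, switch learning off, and scale inhibition until the ratio of inhibitory to excitatory charge per spike equals the trained value. Check for comparable rates and correlations, then refit the classifier. Simulated controls of this kind can regain almost the entire improvement. If balance suffices on the chip, this one should too.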